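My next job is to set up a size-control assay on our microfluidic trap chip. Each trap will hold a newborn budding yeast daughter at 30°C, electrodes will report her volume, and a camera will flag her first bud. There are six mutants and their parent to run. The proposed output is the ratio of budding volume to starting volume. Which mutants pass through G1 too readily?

I need the timestamps as well. With exponential growth, the log of that ratio is specific growth rate multiplied by G1 duration, so either can lower it. Wild-type daughters of a given birth size keep almost the same average G1 on carbon sources giving 86–124 minute doublings. Slower ones simply bud smaller. A sluggish mutant with ordinary timing would therefore look as if it lacked a G1/S inhibitor.

So I'll collect at least 100 daughters per strain, bin them by birth volume, and average the mutant-minus-parent differences in median minutes to budding. Gain in the same bins is my cross-check. Early budding with low gain suggests a lost inhibitor, early budding with normal gain is probably spurious, and low gain by itself earns no call.

If the chip means slower growth or different culture conditions, I'll run the parent in our usual medium and one matching the slowest mutant's rate. A shift in size-matched duration would mean minutes are confounded too. Clock times go into the export, and hits get confirmed on at least 300 daughters.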